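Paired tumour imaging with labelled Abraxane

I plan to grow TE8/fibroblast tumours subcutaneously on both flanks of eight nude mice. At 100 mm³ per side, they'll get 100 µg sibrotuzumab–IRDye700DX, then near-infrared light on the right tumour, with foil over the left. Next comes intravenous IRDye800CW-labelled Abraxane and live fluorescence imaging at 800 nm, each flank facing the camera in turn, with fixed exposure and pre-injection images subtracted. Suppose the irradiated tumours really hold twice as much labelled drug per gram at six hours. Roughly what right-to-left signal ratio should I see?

Pairing the tumours cancels injected dose, labelling efficiency and systemic clearance, while fixed exposure and turning each flank to the camera make the optics comparable. What remains is whether the two sides convert dye concentration into signal equally.

Skin and depth could break that symmetry, since irradiation may cause oedema over the right tumour. However, both tumours are of matched size and lie under thin, hairless skin. Light near 800 nm is attenuated over millimetres, so erasing a twofold difference would take roughly a millimetre or more of extra covering tissue. The likely differences are a fraction of that, giving errors of roughly 10 to 20 percent.

The IRDye700DX also differs between sides, because it is bleached on the right and preserved under the foil. It contributes little with proper 800 nm channel excitation and filters, and subtraction removes most of that contribution, provided the baseline is taken after irradiation.

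Subtraction cannot remove labelled albumin that subsequently reaches the skin and underlying tissue. This background adds to both sides, so it does not cancel in a ratio. If it supplies a quarter of the left signal, a true doubling reads as 1.75, and if it supplies half, the reading is 1.5. It would have to overwhelm the tumour signal to hide the effect, which is unlikely for superficial masses about 6 mm across. Any extra leakage into irradiated skin would push the ratio back upwards.

The right side should therefore be clearly brighter, approaching twofold, with a rough expectation of 1.7 and a plausible range of 1.5 to 2. This assumes unsaturated images and mean intensity measured in matched regions within the tumours. Imaging and weighing the excised tumours would show how much the surrounding tissue compressed the ratio.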